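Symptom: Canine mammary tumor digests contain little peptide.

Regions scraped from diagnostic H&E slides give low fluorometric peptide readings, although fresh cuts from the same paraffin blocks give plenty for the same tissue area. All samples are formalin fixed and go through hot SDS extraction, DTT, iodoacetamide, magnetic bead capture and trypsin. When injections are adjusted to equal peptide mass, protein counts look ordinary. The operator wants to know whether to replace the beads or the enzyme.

Only the poor samples still contained eosin when DTT and iodoacetamide went in. Treating H&E lysate this way can leave as little as a fifth of the expected peptide, possibly because the dye reacts with iodoacetamide and impairs digestion. The fresh cuts show that the beads and enzyme work. Ordinary protein counts offer no reassurance, since equal loading conceals the shortage.

**Remedy:** Start from new lysate and move the SP3 washes ahead of both reagents. Extra washing is unlikely to save material already alkylated. Capture protein on a tenfold mass of beads in about 70% acetonitrile for 10 minutes. Give two 70% ethanol washes and one acetonitrile wash, then take the beads up in 50 mM ammonium bicarbonate. Incubate for 45 minutes with 10 mM DTT at 50 °C, and for another 45 with 20 mM iodoacetamide at 22 °C away from light. Continue to trypsin.

**Verification:** The mechanism is unproven and the evidence is confined to human brain. Run both sequences on matched sections from several dogs. With washing first, stained yield divided by unstained yield should approach one.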